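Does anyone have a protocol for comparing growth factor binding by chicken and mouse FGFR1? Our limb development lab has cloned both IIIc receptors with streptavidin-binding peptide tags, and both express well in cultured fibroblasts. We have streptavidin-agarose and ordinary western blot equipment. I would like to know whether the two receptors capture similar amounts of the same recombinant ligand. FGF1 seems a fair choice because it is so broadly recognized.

Choose FGF2 for your first attempt. Recombinant FGF1 can attach strongly to streptavidin-agarose with no receptor present. You might expect more trouble from FGF2, which is more basic, but net charge does not reliably predict this background. Since elution pools resin-bound and receptor-bound ligand, FGF1 could make the two species look alike simply because both tubes contain the same beads.

1. Lyse about two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and spin out the debris.
2. Mix the supernatant with equilibrated resin for one hour at 4°C. Set up the same volume of empty resin and carry it through every remaining step.
3. Rinse with lysis buffer and then PBS.
4. Give every tube, including the empty resin, 5 µg FGF2 for one hour at 4°C. Heparin need not be added.
5. Remove unbound ligand using lysis buffer containing 0.3% Nonidet P-40, and finish with PBS.
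6. Elute in Laemmli buffer and blot for FGF2 and receptor. Detect the shared tag, since an FGFR1 antibody may favor one species.
7. Check that the empty resin retains far less FGF2 than your reference receptor does. If it does not, revise bead volume and wash number, because subtraction cannot rescue a signal dominated by background.
8. For each species, report (FGF2 on receptor beads − FGF2 on empty beads) / captured receptor.

Similar recovery does not prove similar affinity. In 500 µL, this dose is around 600 nM and might saturate both receptors, so follow up with a dilution series.

This advice rests on little evidence, and step 7 is your test of whether it transfers to your system. FGF1 may behave better on other supports, on blocked resin or at lower doses. Should you need it for IIIb receptors, which bind FGF2 less well, try those options with ligand alone first.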